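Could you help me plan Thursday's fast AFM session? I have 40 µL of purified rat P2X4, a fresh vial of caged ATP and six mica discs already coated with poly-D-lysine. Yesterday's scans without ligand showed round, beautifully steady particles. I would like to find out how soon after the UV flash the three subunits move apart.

Those coated discs are the concern, because poly-D-lysine appears to stretch P2X4's response from seconds to minutes and raise the ATP needed. Cleave new mica, leave it uncoated and apply 1 M KCl with 10 mM Tris-HCl, pH 8.0, for 30 minutes. Rinse into calcium-free buffer, adsorb your receptor and photolyze 200 µM caged ATP while scanning. You will lose that steadiness, so follow individual particles and average roughly ten aligned images from each moment after the flash. The coating's role is not fully established, so run one coated disc under identical conditions.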